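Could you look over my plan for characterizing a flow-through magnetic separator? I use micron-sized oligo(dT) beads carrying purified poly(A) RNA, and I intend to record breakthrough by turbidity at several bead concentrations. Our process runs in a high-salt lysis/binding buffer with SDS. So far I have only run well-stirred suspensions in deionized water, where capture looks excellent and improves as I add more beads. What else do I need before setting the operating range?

Repeat the runs in your lysis/binding buffer and base the range on those. In water, loaded beads can form agglomerates of roughly 3–6 µm within minutes despite stirring, with larger ones at higher concentration. That could explain your improving capture. In buffer with 0.5 M LiCl and 1% SDS, expect about 1.1 µm, contrary to what salt screening alone predicts. Those single beads are the harder target.

1. Disperse each feed with a sonication probe, starting with one minute at about 50 kW/m³ for 0.4 L. Confirm that binding capacity survives.
2. Beginning with your most concentrated feed, measure size straight away and every five minutes under stirring. Check by microscopy.
3. Follow a water sample alongside it, because this behavior is known from only one bead type.
4. Continue sizing during breakthrough runs. Agglomeration both reduces turbidity and improves capture, so resonicate if the median climbs.
5. Choose flows that meet your recovery target with single beads.

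Test real lysate separately, and also your dilute wash and elution buffers, which may act more like water.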